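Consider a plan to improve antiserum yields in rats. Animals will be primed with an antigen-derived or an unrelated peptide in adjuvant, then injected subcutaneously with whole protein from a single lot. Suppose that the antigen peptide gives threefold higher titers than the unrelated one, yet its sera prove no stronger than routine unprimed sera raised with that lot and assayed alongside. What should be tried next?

Variation between protein lots is the natural suspect, but one lot serves throughout. More telling is that the benefit appears only against a comparator carrying an extra ingredient. Whenever such an ingredient hinders the process being measured, merely leaving it out resembles an improvement.

The unrelated peptide may thus be holding its rats back while the antigen peptide achieves nothing. Optimizing the priming dose would then spend months on a nonexistent effect.

In mice, an unrelated peptide can reduce antibody responses to later protein immunization about threefold, without homology or detectable immunogenicity after priming. That rests on slender evidence, and for rats immunized by another route it is only a suspicion. The routine sera cannot settle it, since those animals were not given the priming adjuvant and may not have been immunized concurrently.

The next experiment should run test peptide, unrelated peptide and adjuvant alone together, with a buffer group to reveal the adjuvant's own effect. Immunize all identically, and compare log10 titers using ANOVA with Tukey intervals. If the test group sits near adjuvant alone and the unrelated group is lower, record control suppression. Proceed to optimization only if the test group exceeds both.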